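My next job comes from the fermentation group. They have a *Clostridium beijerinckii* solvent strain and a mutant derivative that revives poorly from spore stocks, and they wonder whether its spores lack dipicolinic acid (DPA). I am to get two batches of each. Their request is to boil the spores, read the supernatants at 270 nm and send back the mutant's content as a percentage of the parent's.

That percentage would only be meaningful if the absorbance came from DPA. In *C. difficile*, spoVAC and dpaAB spores have almost none, yet their supernatants can absorb strongly before boiling and change little afterward. It is not established that *C. beijerinckii* behaves this way. Still, if it did, I could dismiss the very defect the group is asking about, and checking takes only one more aliquot per batch.

First, I will count the spores and take two equal aliquots from each of the four batches, with about 2 × 10^7 spores in 1 ml of buffer per tube. Each batch gets its own pair, because I cannot assume that one batch's background represents another's.

Next, I will boil one tube of each pair for an hour and leave its partner at 37°C for the same time. I will pellet the spores, read all eight supernatants at 270 nm and save the liquid.

For each batch, I will calculate boiled A270 minus unboiled A270, which removes whatever background the two tubes share. Both raw numbers will stay in my table, since the difference alone would hide a high starting value.

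If terbium fluorescence is needed, I can use the saved supernatants. I would add 10 µl to 115 µl of 1 mM Tris and 150 mM NaCl, once with 800 µM terbium chloride and once without. After 15 minutes, I would read emission at 545 nm with excitation at 270 nm and subtract the terbium-free value. DPA standards in the same buffer would give me absolute amounts.

The pairs will decide which route I take. If the unboiled readings are low and both strains show similarly large rises, I will tell the group that DPA release is comparable and this background is not hiding a defect. If I see anything else, including a high unboiled value or a small mutant rise, I will run terbium and calculate their percentage from that.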